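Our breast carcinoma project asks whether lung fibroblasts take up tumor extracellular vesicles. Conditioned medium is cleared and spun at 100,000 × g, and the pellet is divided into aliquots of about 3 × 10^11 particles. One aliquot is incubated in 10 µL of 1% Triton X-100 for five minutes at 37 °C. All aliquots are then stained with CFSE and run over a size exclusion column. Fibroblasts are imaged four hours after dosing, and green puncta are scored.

1. Before dosing cells, find out whether the Triton aliquot still contains labeled particles. Measure particle number and fluorescence in its eluate and the untreated eluate, and examine both by electron microscopy. CFSE reacts with protein amines and the column sorts only by size, so surviving vesicles or aggregates can give puncta at close to the untreated level.

2. If bilayers persist, revisit lysis. The detergent-to-lipid ratio for 100 nm vesicles is roughly 10^11 times the microliters of 1% Triton, divided by the particle number. Ours is about three, which may be too little. Pilot 100 µL and longer incubations, then repeat step 1.

3. If fluorescent particles lack bilayers, try a density gradient and recheck. Aggregates may have pelleted with the vesicles or formed during lysis. Both this step and step 2 are reasoned precautions without validation.

4. Prepare buffer, dye-only and identically processed unconditioned-medium wells. They reveal autofluorescence, dye carryover and serum particles, respectively. All three can be dark while carcinoma-derived aggregates remain in the samples.

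5. Give fibroblasts equal eluate volumes from equal aliquots. Matching particle counts afterward would conceal any removal. Add twofold dilutions of untreated eluate to prove that a substantial loss would register.

6. Set the threshold from the blanks, exclude large autofluorescent debris, and measure the positive area. This keeps background from being scored as puncta.

7. Compute residual signal as 100 × (Triton − dye-only) / (untreated − dye-only). Give a confidence interval across independent pellets, because a nonsignificant difference can hide a partial reduction.

8. Match the claim to the residual. A low value supports a detergent-sensitive source. A high value leaves vesicle uptake unresolved and should be reported as cell-associated CFSE-labeled material.

Direct evidence for persistent signal is narrow and its main cause is unknown. Repeat step 1 whenever the donor line or purification changes.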